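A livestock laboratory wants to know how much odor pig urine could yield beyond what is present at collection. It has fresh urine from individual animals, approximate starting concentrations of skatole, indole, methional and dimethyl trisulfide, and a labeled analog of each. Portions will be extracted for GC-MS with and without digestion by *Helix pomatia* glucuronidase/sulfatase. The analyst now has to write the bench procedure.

The instrument compares each odorant with its labeled analog. Urine of volume V in mL and concentration C in µg/L contains CV ng. Digestion multiplies this by a factor R, so adding S ng of label gives an amount ratio of RCV/S. Setting that ratio to one gives S = RCV.

It seems natural to put R near one for molecules with no site for conjugation. However, R counts everything released or formed during treatment, including material from unidentified precursors, so the odorant's functional groups cannot predict it. If R is actually fifteen, that guess gives a 15:1 sample on a curve ending at 5:1. R must come from measurement.

1. Begin with rough human values of 3 for skatole, 10 for methional, 15 for dimethyl trisulfide and 600 for indole. These are tentative even in people and must be reestablished for pigs.
2. Prepare two label mixtures, supplying CV for untreated portions and RCV for digests.
3. Take 50 mL of fresh urine as the untreated portion. Digest another 10 mL with 10 mL of pH 5 acetate buffer and 0.2 mL of enzyme (at least 100,000 units/mL) for 15 hours at 37 °C.
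4. Spike both portions, waiting until incubation ends for the digest. Stir with dichloromethane for 30 minutes and isolate by solvent-assisted flavor evaporation.
5. Calibrate from 1:5 to 5:1. Run several animals, calculate R as treated over untreated concentration, and move spikes toward 1:1. Reserve urine for repeats, since individuals can differ widely.
6. Recheck digests for coeluting peaks that could hide trace compounds.
7. Investigate surprising rises with urine incubated without enzyme, enzyme in buffered water, and a digest containing azide to suppress bacteria.

Describe the extra methional and dimethyl trisulfide as released or formed by treatment, because a rise does not prove they were conjugated.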